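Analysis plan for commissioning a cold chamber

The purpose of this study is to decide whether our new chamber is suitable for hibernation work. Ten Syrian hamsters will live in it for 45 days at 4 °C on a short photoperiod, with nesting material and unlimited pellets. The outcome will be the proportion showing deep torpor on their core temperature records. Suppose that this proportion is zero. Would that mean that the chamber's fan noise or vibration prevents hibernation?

A zero would not be evidence against the chamber. Syrian hamsters given only cold and short days take about three months to hibernate, so little or no torpor is expected by day 45 even in good housing.

Because underfeeding does not compromise an equipment check, we will amend the design to pilot a faster schedule. Animals will stay at 5 °C with 8 hours of light. After three weeks, those weighing 115–135 g will be matched by weight and randomised to free feeding or to the same pellets at 10 g, then 5 g, then 3 g daily. In the outbred stock for which this timing is known, almost all begin about ten days into restriction. Warming and refeeding criteria will be fixed beforehand, since failed arousal can be fatal.

We will log temperature every 90 minutes for four further weeks and analyse entry and repeated spontaneous rewarming separately. Earlier entry with rationing will confirm food shortage as the trigger. No entry will mean that the schedule has not transferred, and will prompt a longer, fully fed run. We will accept the chamber if animals enter and keep cycling.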